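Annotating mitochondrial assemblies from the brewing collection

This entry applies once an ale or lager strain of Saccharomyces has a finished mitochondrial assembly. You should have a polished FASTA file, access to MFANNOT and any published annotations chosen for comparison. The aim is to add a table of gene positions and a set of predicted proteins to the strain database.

A quick run with the yeast mitochondrial code, table 3, is likely to give some proteins N-terminal residues that they do not really have. MFANNOT treats AUA as a possible start under that table and finds it readily in AT-rich upstream DNA. The excess may be a few to a few dozen residues, although that is only an estimate from base composition.

1. **Obtain coordinates with `-g 4`.** This is the step that prevents the false AUA starts. Tables 3 and 4 share their stops and both assign UGA to tryptophan, so no premature stops are introduced.

2. **Discard the proteins from that run.** Table 4 gives leucine for CUN and isoleucine for AUA, whereas Saccharomyces uses threonine and methionine.

3. **Extract the exons, join them and translate with table 3.** This pairs the better boundaries with the correct amino acids. If a strain proves to belong to another genus, first infer its code with Codetta or conserved alignment positions, because yeasts differ.

4. **Set the translation table to 3 in every export.** Otherwise, the next person to translate the record will recreate the wrong proteins.

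5. **Apply the same curation to published annotations.** Inconsistent start choices can look like real differences between strains.

6. **Align each core protein with curated homologs.** Expect an AUG start and a similar length. An AUA-led segment before the conserved methionine points to a misplaced boundary. To measure the effect in a strain, compare its starts with those from a table 3 run.

7. **Inspect introns, truncations and readthroughs.** Switching tables repairs none of these faults.

8. **Document exceptions.** We favor AUG because AUA initiation has not been demonstrated, so direct evidence takes precedence. Note any change of software too, as another annotator may allow other starts under table 4.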